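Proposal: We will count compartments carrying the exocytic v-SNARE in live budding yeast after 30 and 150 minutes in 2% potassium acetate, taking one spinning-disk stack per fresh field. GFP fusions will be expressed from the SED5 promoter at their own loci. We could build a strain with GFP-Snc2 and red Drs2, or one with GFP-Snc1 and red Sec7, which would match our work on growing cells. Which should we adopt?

Review: Bleaching is the usual objection to counting modestly expressed fusions, but it won't accumulate between time points when each field is imaged once.

My concern is that the second option takes labels chosen in one physiological state and trusts them in another. Related proteins that seem equivalent in the first state can part ways in the second, and a landmark that only clings to a membrane can leave when the surface changes. In either case, a structure that is still present drops out of the count.

Here Snc1 would speak for both v-SNAREs, and Sec7 for the trans-Golgi network (TGN). Nobody could deduce which paralog stays visible, and the reason is unknown, but the outcome under your conditions is established. GFP-Snc1 is diffuse in over 95% of cells, while GFP-Snc2 remains bright on a few enlarged TGN puncta. With Snc1 you would wrongly report that almost no compartments carry the v-SNARE. Starvation also lowers Golgi PI4P and releases clathrin, so Sec7, another peripheral protein, would need validating.

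Please take the first option, because the paralogs are not interchangeable reporters at this expression level. Put a single GFP on the N-terminus of Snc2, and three mCherry copies on the C-terminus of Drs2, which spans the membrane. Keep the colours that way round, as mCherry-Snc2 is dim. Check for four to six TGN puncta in growing cells, and expect one to three larger ones in acetate. At both times, score the fraction of cells with foci in each channel, and then confirm directly that the two labels overlap.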